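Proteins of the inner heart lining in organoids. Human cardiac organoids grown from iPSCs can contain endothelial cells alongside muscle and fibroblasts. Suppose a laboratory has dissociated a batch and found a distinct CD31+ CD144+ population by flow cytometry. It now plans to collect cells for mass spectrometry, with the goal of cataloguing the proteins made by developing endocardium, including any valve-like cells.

A lysate keeps no record of which cell supplied each protein. Because CD31 and CD144 also label vascular endothelium, sorting on them alone would put vessel proteins into the endocardial catalogue.

Stain the live suspension for CD144, LEPR and CLDN5, with a viability dye. Among viable CD144+ singlets, **collect LEPR+ CLDN5− cells as endocardium** and divert CLDN5+ cells into a vascular reference tube. Set both cutoffs with fluorescence-minus-one controls. LEPR covers chamber and valve endocardium, whereas NPR3 would miss the valve cells.

The antibodies must recognize extracellular epitopes. Confirm CLDN5 staining on unfixed vascular cells exposed to the same digestion, since an inaccessible or damaged epitope makes vascular cells appear negative.

This sort has been demonstrated with just one line and protocol, so organoids need a pilot. By qPCR, look for CDH5 in both tubes, more LEPR and ART4 in the endocardial tube, and more CLDN5 and A2M in the reference. Describe the resulting proteome as endocardial-enriched, because the cells are fetal-like and the gate cannot tell valve from chamber.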